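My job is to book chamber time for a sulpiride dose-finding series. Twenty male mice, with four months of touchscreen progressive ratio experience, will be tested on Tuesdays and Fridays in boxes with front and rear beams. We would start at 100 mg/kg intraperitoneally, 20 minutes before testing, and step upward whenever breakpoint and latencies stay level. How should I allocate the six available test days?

Every branch of this calendar depends on letting a well-learned performance announce when the drug has started working. But behaviours needn't share a threshold. Under marginal dopamine antagonism, self-initiated movement can decline while responses to familiar cues carry on, probably because extensive training has made them harder to disrupt.

Our escalation rule listens only to the resistant kind: breakpoint, the trip to the magazine and the pause before resuming work. At the starting regimen I expect all three to hold while beam-break rates fall by something like 30%. We would label an active dose ineffective and spend the remaining days giving more to mice that were already moving less.

The schedule needs separate predictions for activity and task performance, with a decision point between blocks. Days one and two will cover the starting regimen and its vehicle, counterbalanced. Before day three I'll reserve time to calculate breaks per minute for each beam, as raw totals depend on when a mouse gives up. If activity has dropped with breakpoint intact, days three and four go to 50 mg/kg at a 40-minute delay and its own vehicle. I'll hold days five and six for confirmation, and consider using them for a higher dose only after the longer delay has been tried.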